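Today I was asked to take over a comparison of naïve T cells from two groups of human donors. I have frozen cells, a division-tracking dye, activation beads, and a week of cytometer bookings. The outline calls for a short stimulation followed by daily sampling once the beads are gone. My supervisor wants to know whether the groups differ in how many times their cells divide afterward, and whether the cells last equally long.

I need the height of the division plateau, so the last harvests matter most. My first instinct is to neutralize IL-2, because a donor who secretes more could appear to have a longer program. But if I stop there, the cells will die of deprivation and my most important averages will come from scraps.

The key decision is therefore to add IL-2 back while blocking both it and CD25. I would have expected a roughly threefold excess over neutralizing capacity to keep cells cycling. Under these blockers, though, it supports survival and leaves the burst essentially as it was. Perhaps the beta and gamma receptor chains carry just enough signal, although that has not been established.

I will label the cells and give them 42 hours with 100 U/mL IL-2 and an equal number of anti-CD3/CD28 beads. Then I will remove the beads, wash twice, and count for time zero. My main wells get complete medium with basiliximab at 1 µg/mL, anti-IL-2 MQ1-17H12 at 5 µg/mL, and recombinant human IL-2 at 31.6 U/mL. A second set gets only the antibodies, and a third gets only medium.

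Each day for four days, I need the absolute live number N_i in generation i. Using C_i = N_i/2^i undoes the expansion. I will compare ΣC_i with time zero for survival and take the maximum of Σ(i × C_i)/ΣC_i as each donor's burst.

Since I am borrowing one laboratory's concentrations, I should try spare cells first. I will accept the dose if late cohorts improve while mean division and Myc decay match the second set wherever it remains readable. If division climbs, I will lower it. Changing antibodies or weakening the stimulus would mean checking again.

The survival question also needs my third set, because the additives could mask unequal IL-2 production. Should the groups separate only there, I will assay supernatant IL-2 and surface CD25 before interpreting it.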